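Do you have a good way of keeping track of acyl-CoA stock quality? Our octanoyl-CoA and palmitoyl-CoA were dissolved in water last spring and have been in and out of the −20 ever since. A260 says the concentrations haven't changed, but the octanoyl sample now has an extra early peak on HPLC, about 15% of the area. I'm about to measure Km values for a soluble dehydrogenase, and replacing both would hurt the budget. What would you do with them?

I'd test both and probably replace neither. The early peak is most likely free CoA from thioester hydrolysis. A260 measures the adenine, so it stays the same as the substrate breaks down.

1. Run both stocks beside a CoA standard on HPLC, with a gradient strong enough to elute palmitoyl-CoA. If the extra peak doesn't match, treat a sample briefly with TCEP, since CoA disulfide will then move to the CoA position.

2. Measure free thiol with 0.2 mM DTNB at pH 7.5 to 8, using 14,150 per molar per cm at 412 nm. This is a handy routine check, though it misses oxidised CoA.

3. Calculate intact substrate as the A260 concentration multiplied by the intact fraction of HPLC area at 260 nm. Your octanoyl stock is probably about 85% of nominal, which uncorrected would inflate Km by about 18%.

4. Check whether the contaminants matter. At a substrate concentration near Km, add enough CoA and octanoate to double the estimated contamination. If the rate is unchanged, use the stock at its corrected concentration. Include blanks without enzyme, because free CoA reduces acceptors such as DCIP and ferricenium.

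If there is inhibition or troublesome background, repurify the octanoyl-CoA on C18 and lyophilise it, or buy the smallest pack for the final measurements and use the old stock for range finding. Keep the palmitoyl-CoA if it is around 95% intact. Mix it well after thawing, and keep any BSA constant, since binding and micelle formation can distort its apparent Km.

For storage, make single-use aliquots at a few millimolar in dilute buffer at pH 4 to 6, preferably at −80 °C, as thioesters hydrolyse faster in alkali. Make working dilutions on the day, and log the HPLC purity before each kinetics series.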